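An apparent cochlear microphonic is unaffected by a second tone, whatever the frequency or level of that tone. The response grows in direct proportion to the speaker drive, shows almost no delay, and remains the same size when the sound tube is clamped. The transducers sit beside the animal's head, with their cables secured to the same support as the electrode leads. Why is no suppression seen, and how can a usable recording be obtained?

You are almost certainly recording electrical pickup from the speakers or their cables. Clamping the tube removes the sound but leaves the drive current, so a signal that survives unchanged isn't a response to that sound. The negligible delay and proportional growth agree. Suppression depends on the saturating transduction of hair cells, whereas crosstalk is linear, so the second tone simply adds without altering the first.

The likeliest route is coupling between the cables on the shared support. Give them separate supports, keep them well apart and cross them only at right angles. Use twisted, shielded speaker leads. Keep the active and reference electrode leads short and twisted together, with the headstage close to the animal.

Next is radiation from the transducers themselves. Move them 10 to 20 cm away on tubes and enclose them in grounded metal, using mu-metal or steel for magnetic drivers. Recalibrate at the ear afterwards, since longer tubes add resonances and lose high frequencies. If pickup persists, look for a poor electrode contact or ground loop, and use a single animal ground.

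To find the route quickly, leave the tube clamped and watch the probe-frequency peak while moving one thing at a time. If it remains with the acquisition input shorted, the crosstalk is inside the interface, and you need to separate the input and output hardware.

Then unclamp and check for a real microphonic. It should be delayed by about 0.29 ms per 10 cm of tube, saturate at high levels, be reduced by a strong second tone and drop by at least 20 dB on clamping. Short tone pips help because the delay separates its onset from the artifact. A small, stable remnant can be removed by subtracting the clamped waveform, but alternating polarity won't help, as it cancels the microphonic too.

If nothing remains once the pickup is gone, confirm that sound reaches the eardrum, dry the round-window niche, reseat the electrode and check for a click-evoked CAP.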